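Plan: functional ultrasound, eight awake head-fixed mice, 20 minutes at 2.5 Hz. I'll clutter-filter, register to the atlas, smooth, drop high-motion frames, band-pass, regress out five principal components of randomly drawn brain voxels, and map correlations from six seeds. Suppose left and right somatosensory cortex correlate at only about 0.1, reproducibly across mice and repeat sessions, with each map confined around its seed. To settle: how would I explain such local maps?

Let's count what goes into the regression. Twenty minutes at 2.5 Hz gives us 3,000 frames, and a passband around 0.1 Hz wide leaves roughly 240 degrees of freedom before censoring. Five arbitrary regressors would remove only about 2% of the variance. But ours are the five strongest patterns shared among brain voxels, and those voxels carry neural haemodynamics as well as noise.

Suppose we draw 1,000 voxels, and 200 belong to a bilateral cortical network supplying half their variance. That network contributes a component of roughly 100 voxel-variance units, whereas the largest from independent noise is roughly 10. It will very probably make the top five, especially once the worst motion frames are gone. Now let left and right cortex truly correlate at 0.6. If regression removes 0.55 of that shared variance, we are left with 0.05 divided by 0.45, or about 0.11. Neighbouring voxels still correlate through smoothing, the imaging point spread and shared vessels, so each seed keeps a local island. The same processing would reproduce this in every mouse.

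Could poor signal be responsible instead? To dilute 0.6 to 0.1, independent noise would need about five times the signal variance after smoothing, filtering and seed averaging. That is unlikely in superficial cortex if the vascular images are decent, and it would leave correlations low before regression too.

Our likeliest explanation is therefore that the denoising has removed the long-range connectivity, since matching somatosensory areas are normally well correlated in awake mice. We should rerun the same censored data without that regression, then with components taken from outside the brain, or cautiously from white matter and ventricles, which are thin enough to pick up neighbouring signal. Those noise signals should be extracted before smoothing. We should also map the five removed components. If they show bilateral cortical patterns and the opposite-side peak returns, the local maps were made by the pipeline.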